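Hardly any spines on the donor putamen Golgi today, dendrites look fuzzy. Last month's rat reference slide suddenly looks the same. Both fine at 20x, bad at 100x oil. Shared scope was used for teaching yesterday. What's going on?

It's almost certainly the optics, since your reference slide changed too. My bet is a dirty 100x objective or mixed immersion oils after the class.

- Wipe the front lens with lens tissue and approved cleaner, clean the coverslip, and apply fresh oil from your own bottle. Pull out an eyepiece to check for bubbles.
- Reset Köhler illumination, with the condenser raised, in brightfield position and its aperture about three quarters open.
- Check that the objective is screwed home, any iris is open and any collar is set correctly.

Recheck the rat slide after each step. If it stays fuzzy, try another scope. A sharp image there points to a damaged objective, so tell whoever manages it. Don't restain, and redo any spine counts taken today.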